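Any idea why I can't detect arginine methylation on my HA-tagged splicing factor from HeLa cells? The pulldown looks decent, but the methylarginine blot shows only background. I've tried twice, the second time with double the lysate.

My best bet is that the antibody doesn't recognize your protein's methylation. Methylarginine antibodies are specific for monomethyl, asymmetric or symmetric dimethylarginine, and most prefer glycine-rich neighbors, so more lysate won't help.

Check an input lane first, with and without 48 hours of 20 µM AdOx. You should see many bands that weaken with treatment.

- If the input is blank or all background, fix the blot. Try 5% BSA in TBST with overnight primary at 4°C, then another antibody.
- If the input works, try antibodies against the other two forms, ideally the Cell Signaling monoclonal mixes.
- If you overexpress heavily, much of the protein may be unmethylated. Use less plasmid and harvest at 48 hours, or coexpress PRMT1 as a likely positive control.
- If you lyse gently, you may be leaving the methylated nuclear pool in the pellet. Use 300 to 400 mM NaCl and sonicate.
- If your protein runs near 50 or 25 kDa, IgG could be masking it. Elute with HA peptide or use a conformation-specific secondary.

Run an IP of FUS or Sam68 alongside as a positive control for asymmetric dimethylation. If that works and yours stays blank, send a Coomassie-visible band for mass spec. Ask for a second protease, since trypsin shreds arginine-rich regions.

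Less likely, even a small tag may interfere with modification. Before calling the protein unmethylated, check the untagged form, pulled down with its own antibody or through a tagged stable partner.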